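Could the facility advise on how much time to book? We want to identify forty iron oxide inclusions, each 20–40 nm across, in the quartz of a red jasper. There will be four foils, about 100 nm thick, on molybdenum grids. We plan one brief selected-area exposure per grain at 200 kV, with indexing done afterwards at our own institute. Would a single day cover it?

The booking depends on the fact that your targets are much thinner than the crystal enclosing them. Such a host supplies most of the pattern and also rediffracts the target's beams, creating spots that subtraction won't remove. With quartz around every oxide, you could go home with forty quick patterns and few trustworthy identifications.

For greenalite and siderite in chert, the solution is to irradiate first, because at 200–300 kV quartz turns amorphous sooner than they do. Greenalite can then be recognised by its 7.2 Å layers plus its roughly 23 Å superlattice. This selectivity is unexplained, so we can only suspect that it extends to your oxides.

Please book a short pilot session first. On an expendable grain, we'll take a pattern, illuminate the entire selected area, and check periodically at the same tilt. If the approach works, quartz should fade to a halo near 4 Å while the oxide spots hold their positions and no new ones appear. We'll note flux and time, then budget that exposure, plus tilting, for each grain. If the oxide fades just as quickly, schedule time instead to find grains spanning the foil for low-dose nanobeam diffraction.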